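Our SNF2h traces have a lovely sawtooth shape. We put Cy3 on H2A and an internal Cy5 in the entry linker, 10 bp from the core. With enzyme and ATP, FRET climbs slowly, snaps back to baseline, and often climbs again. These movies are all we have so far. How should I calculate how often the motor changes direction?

Those resets may be failed attempts, because Cy5 could obstruct DNA entering the core. Run a native-gel sliding assay on this exact construct beside matched unlabelled and exit-labelled nucleosomes. Compare product positions and product intensity divided by total nucleosome intensity. If yours slides worse, do not count resets as motor reversals.

Also record nucleosomes alone, with enzyme only, and with enzyme plus a non-hydrolysable analogue. Binding can give half the rise and equally frequent resets, so credit hydrolysis only with the excess. Evidence for obstruction is thin and mixed, so let your gel decide.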